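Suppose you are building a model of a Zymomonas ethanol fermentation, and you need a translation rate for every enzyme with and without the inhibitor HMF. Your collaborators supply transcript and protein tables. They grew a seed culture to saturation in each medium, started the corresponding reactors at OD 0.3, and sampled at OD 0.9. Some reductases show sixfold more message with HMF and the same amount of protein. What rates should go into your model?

If you cut those rates sixfold, you may build in repression that never happened. Divide starting density by final density, and you see that a third of the material is seed culture. The untreated seed may have induced those reductases with its own waste products, while the treated seed destroyed its HMF and quieted down. So matching the media guarantees nothing, and you need not see any textbook stationary-phase genes.

Have each seed's proteins measured, and give your model two separate initial conditions. Change translation rates only if a gap remains, ideally confirmed after extended exponential growth.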